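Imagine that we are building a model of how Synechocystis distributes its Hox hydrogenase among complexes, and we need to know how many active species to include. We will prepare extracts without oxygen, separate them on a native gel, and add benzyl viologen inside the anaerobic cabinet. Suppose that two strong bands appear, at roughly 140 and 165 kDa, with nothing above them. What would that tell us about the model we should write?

Most people would count the bands and write a two-species model. That could omit a major complex. Anoxic Synechocystis extracts also give a prominent Hox band near 210 kDa, which stains under pure hydrogen but not with benzyl viologen in typical cabinet gas. So restain before you model. Use 100% H2, sealed and safely vented, with 1 mM methyl viologen and, separately, 1 mM benzyl viologen. Compare a benzyl viologen piece in cabinet gas, matching extract, load and time. Then take your list of species from the pure-hydrogen gels.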